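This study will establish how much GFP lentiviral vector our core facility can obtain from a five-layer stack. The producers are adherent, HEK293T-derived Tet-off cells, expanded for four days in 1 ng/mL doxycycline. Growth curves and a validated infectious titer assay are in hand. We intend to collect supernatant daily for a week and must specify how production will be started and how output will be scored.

Rinsing away the doxycycline is the natural first choice, but it tends to make total yield lower and less consistent, probably by loosening cells. Medium changes alone dilute the drug enough. We will therefore drain gently, omit any rinse, and immediately add warm, doxycycline-free complete medium, pouring slowly to 0.2 mL/cm². We will discard and replace it at 24 hours, then harvest and refeed daily from 48 hours until detachment becomes substantial. Because early titers can mislead, each replicate stack will be scored as the sum of (titer × harvest volume) divided by growth area.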